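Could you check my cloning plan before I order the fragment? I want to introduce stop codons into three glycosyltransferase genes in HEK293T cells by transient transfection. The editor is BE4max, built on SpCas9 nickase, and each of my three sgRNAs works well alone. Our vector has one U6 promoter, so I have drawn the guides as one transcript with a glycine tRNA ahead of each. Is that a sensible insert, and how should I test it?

Keep the tRNAs and order the insert as drawn. Such elements can be needless bulk with engineered, nuclease-dead Cas12j-8 base editors, which can edit from plain repeat-spacer arrays in HEK293T cells despite lacking the RuvC activity that processes arrays in vitro. Your editor is built on SpCas9, however. Cas9 does not cut a chain of sgRNAs apart, and providing a way to release them is the normal design. The cell's RNase P and RNase Z will do this by cutting at the ends of each tRNA.

1. After U6, place three units, each consisting of a tRNA, a validated spacer and the full sgRNA scaffold. Finish with the terminator.

2. Check the spacers and junctions for runs of four or more thymines, which can end transcription early, and for the restriction sites you use in cloning.

3. Calculate the length as 3 × (tRNA + spacer + scaffold), plus about seven bases for initiation and termination. A tRNA of about 70 bases, a 20-base spacer and a 76-base scaffold give roughly 505 bases before cloning ends.

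4. Confirm that the supplier accepts the repeated segments, or assemble the units by Golden Gate cloning. Sequence the whole cassette afterward.

5. Transfect replicate wells with the array, each guide alone, and a mixture of the three single-guide plasmids. Hold editor DNA and total guide DNA constant, and include a non-targeting control.

6. Harvest after about three days and sequence all three loci. At each intended base, divide editing with the array by editing with each guide-alone or mixture control.

Accept the array if it matches the mixture within replicate variation. If both fall below the single guides, look at guide dose or competition for the editor. If only the array is weak, recheck its junctions and try another guide order.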